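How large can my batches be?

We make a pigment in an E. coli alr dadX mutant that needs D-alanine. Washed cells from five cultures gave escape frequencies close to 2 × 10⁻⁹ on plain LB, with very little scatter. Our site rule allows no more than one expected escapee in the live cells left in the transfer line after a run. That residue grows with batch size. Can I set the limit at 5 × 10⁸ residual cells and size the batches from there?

Remeasure escape on osmoprotective agar alongside LB, and size the batches from the higher frequency. Cells that have only partly overcome a D-alanine requirement probably have weak walls and burst on LB before you can count them. Every replicate suffers the same loss, so low scatter cannot reveal it. Your limit could be about ten times too generous.

1. Autoclave 75 g/L brain-heart infusion with 20 g/L agar. Separately autoclave 200 g/L sucrose with 10 mM magnesium sulfate, then combine equal volumes.

2. Pour this medium and LB, each with and without 200 µg/mL D-alanine. The supplemented plates give viable counts.

3. Wash several independent cultures and spread each on all four plate types, with the parent strain as a control. Incubate at 37°C until no more colonies appear.

4. Restreak candidates on the selective medium they came from. Moving them to LB could kill the very cells you missed before.

5. For each medium, calculate f as confirmed escapees divided by viable cells plated, with a confidence interval. If there are no colonies, the 95% upper bound is three divided by cells plated.

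6. Set the maximum residue to 1/f using the higher frequency, or its upper confidence limit for a margin. Convert that to batch size using your residue measurements.

If f turned out to be 2 × 10⁻⁸, for example, you could allow only 5 × 10⁷ cells. Don't simply divide your limit by ten, though. That rough gap is known from only a few E. coli strains, and the media differ in nutrients as well as osmotic support, so you need your own figure.

Check persistence in the actual process liquid too. Methionine in rich plates represses the backup racemase gene metC, which can support growth without any mutation when methionine is scarce.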